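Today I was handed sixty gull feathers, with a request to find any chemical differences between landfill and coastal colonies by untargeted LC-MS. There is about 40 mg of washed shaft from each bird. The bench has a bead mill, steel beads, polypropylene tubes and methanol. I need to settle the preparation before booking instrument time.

My instinct is to grind and extract in one tube to save material. But feather shaft is hard and dry, like hair, and the beads will be scraping plastic throughout. Methanol would then pick up contaminants, however tough the tube. I could filter out the extra peaks, but I could never retrieve signals they had suppressed. Losing some powder only costs me a weighing.

So I will vacuum-dry the shafts to constant mass, mill short pieces dry, and tap the powder into clean, tared tubes. The beads stay behind, and I must resist scraping or rinsing. Once I have the mass, I will add 1 mL of methanol, sonicate for an hour on ice and spin it clear. My denominator will be the transferred mass: if 31 mg arrives, I divide by 31.

Blanks get milling and a mock transfer, and features must reach three times the blank.

I am extrapolating from limited evidence on hair, so I will also extract blanks directly in milled tubes and compare feature counts and total signal. I will check the feathers' spectra for polymer series too.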